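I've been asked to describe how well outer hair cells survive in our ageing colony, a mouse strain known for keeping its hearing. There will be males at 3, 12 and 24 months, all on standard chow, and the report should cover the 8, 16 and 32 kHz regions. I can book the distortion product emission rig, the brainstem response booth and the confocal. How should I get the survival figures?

The rig would be quickest, but I'd be inferring how much is left from whether something still works. If performance tops out with only part of the machinery running, a great deal can disappear unnoticed. I remember that a Borrelia mutant which colonises poorly can equal its parent in immunodeficient mice, probably because both approach a maximum burden. A smaller inoculum separates them.

My emissions could be as forgiving as that host, and I'd then report a depleted cochlea as nearly complete. Perhaps the remaining cells suffice, though the explanation isn't settled. Quieter tones might help, but they wouldn't give me a cell number.

What is known is that old, well-hearing mice can have almost youthful emissions with roughly half to three quarters of the outer hair cells gone at the corresponding place. The apex can go first, so 8 and 16 kHz worry me most, and brainstem thresholds give little warning.

I'll keep cochleae at all three ages, label whole mounts for actin and myosin VI, and count 100-micrometre stretches from apex to base, including all three regions. Survival will be old density as a percentage of mean three-month density at the same place.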